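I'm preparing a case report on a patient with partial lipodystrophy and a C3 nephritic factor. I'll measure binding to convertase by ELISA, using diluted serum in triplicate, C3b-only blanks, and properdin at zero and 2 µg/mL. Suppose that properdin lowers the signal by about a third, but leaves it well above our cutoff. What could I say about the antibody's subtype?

You would have one point on a dose-response curve, and two tempting stories about it. Where different classes all respond to an additive and differ only in degree, neither "it's still there" nor "it went down" identifies the class. Nor does either tell you what the bound material does.

Properdin reduces the binding of both independent and inhibited nephritic factors, and at this subphysiological dose both commonly stay positive. Reading the remaining signal as independence could therefore misdescribe an antibody that is inactive in whole serum. Reading the drop as inhibition could make the opposite mistake.

Report the values and write "subtype undetermined", because a C3 nephritic factor that stays positive with properdin need not be independent of it. To go further, measure stabilization in serum with and without properdin blockade. Activity either way means independent, whereas activity only with blockade means inhibited. Then titrate properdin at zero, 0.5–4 µg/mL and higher, subtract blanks, normalize to zero and fit the IC50. Inhibited antibodies appear to lose half their binding at lower concentrations, but evidence is sparse, so compare with functionally typed references and let function decide.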